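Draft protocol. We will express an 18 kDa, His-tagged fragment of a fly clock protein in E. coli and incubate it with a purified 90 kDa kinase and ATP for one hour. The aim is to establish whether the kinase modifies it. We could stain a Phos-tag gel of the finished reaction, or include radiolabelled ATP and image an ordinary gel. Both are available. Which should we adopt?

Comments. Most reviewers would worry about confusing autophosphorylated kinase with product, but proteins of such different sizes separate easily.

My concern is that a workhorse stock is assumed to be blank for the very property being measured. Established stocks have unadvertised losses and activities that masquerade as results. The liver cancer line HepG2, for instance, barely expresses the enzyme NSD1, so an uneventful knockdown can be misread as redundancy.

Here the stock is E. coli, and the risk is an extra activity. Phosphate acquired there would shift the fragment, and you could declare it a substrate of a kinase that never touched it.

Proteins without kinase domains can be purified already phosphorylated, probably by the host. The evidence is slight, and your fragment may be unaffected. I recommend radiolabel, which records only new phosphate, although occupied sites could weaken the signal.

1. Run the purified fragment with and without phosphatase on Phos-tag and ordinary gels.
2. If a phosphatase-sensitive slow band appears only with Phos-tag, treat the batch with untagged alkaline phosphatase, unless your kinase needs a priming phosphate.
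3. Repurify on Ni-NTA, dialyse into kinase buffer and recheck.
4. Run the labelling. In any later Phos-tag assay, count only the increase over time zero.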